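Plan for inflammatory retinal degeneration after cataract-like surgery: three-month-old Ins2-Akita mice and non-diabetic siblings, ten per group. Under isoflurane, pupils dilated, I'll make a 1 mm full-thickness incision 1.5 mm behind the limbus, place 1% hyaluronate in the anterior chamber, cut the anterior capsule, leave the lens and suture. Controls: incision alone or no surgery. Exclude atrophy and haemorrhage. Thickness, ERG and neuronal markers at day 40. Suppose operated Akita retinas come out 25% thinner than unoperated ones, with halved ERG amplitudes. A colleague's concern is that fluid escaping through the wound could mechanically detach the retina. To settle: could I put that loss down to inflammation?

Your colleague's concern depends on where the wound sits. A small corneal incision loses aqueous, and with the lens in place and the chamber refilled, it would seldom detach the retina. But a mouse eye is only about 3.3 mm across, with a very narrow pars plana, and the retina begins within a few tenths of a millimetre of the limbus. At 1.5 mm behind the limbus you would be around or beyond the equator, cutting sclera, choroid and retina. A 1 mm opening there is a large retinal tear with a route for vitreous loss. Detachment and scarring are likely, and could readily account for 25% thinning and a halved ERG.

You might expect the incision-only group to subtract that injury, but this requires equal mechanical damage in both groups. Reaching the anterior chamber and capsule from that wound means working past a lens that fills much of the eye, adding lens displacement, traction and further leakage. The full operation therefore brings more trauma along with more inflammation. Non-diabetic siblings don't resolve this, since diabetes may also change wound healing. Excluding atrophy and haemorrhage removes obvious failures but misses shallow detachments, including those that settle before day 40 and leave photoreceptor loss behind.

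So no, you could not put that loss down to inflammation, and direct injury with detachment would be a leading explanation. Move the incision to peripheral clear cornea, keep it as small as practical, and give the sham eyes the same incision, hyaluronate and suture without capsulotomy. Confirm attachment by OCT in the first few days and again later. If attached retinas still degenerate, with an early inflammatory response and protection from anti-inflammatory treatment, you would have good grounds for the attribution.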